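Seeing more uridine in control cells after adding a transport blocker, a hasty reader would say that uptake had increased. But the mass spectrometer counts all the uridine retained, including the cells' own, and the drug may just be stopping it from leaving.

The same reader would take peaks of the histone variant H3.3 to mean rapid nucleosome exchange. At some fly chromatin boundaries, exchange is actually slower, and H3.3 possibly collects in nucleosomes that persist. Both mistakes confuse holding with receiving.

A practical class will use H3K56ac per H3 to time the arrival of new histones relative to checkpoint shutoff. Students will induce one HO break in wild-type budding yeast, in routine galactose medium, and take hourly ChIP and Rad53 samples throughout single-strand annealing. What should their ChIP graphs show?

Their clock also depends on retention.

- Uridine and H3.3 correspond to the acetyl mark.
- Entry and incorporation correspond to histone deposition.
- Escape and replacement correspond to deacetylation.

Poor retention would hide arrival, leaving students with no event to time.

Expect nearly horizontal lines, since sirtuins appear to remove H3K56ac before it can collect, despite checkpoint activation. Give half the class cultures containing 25 mM nicotinamide from before reassembly onward. They should see a short-lived rise, so schedule extra samples around the appearance of repair product. Have everyone assay an uncut locus to reveal global changes in acetylation, and compare Rad53 between conditions before ordering the two events.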